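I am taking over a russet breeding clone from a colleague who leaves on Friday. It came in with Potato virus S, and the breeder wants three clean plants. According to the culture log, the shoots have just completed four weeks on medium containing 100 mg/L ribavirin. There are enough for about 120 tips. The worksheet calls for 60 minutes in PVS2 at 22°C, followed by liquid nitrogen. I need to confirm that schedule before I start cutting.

The usual approach is a PVS2 time that leaves a fair number of shoots, and its flaw is that it probably spares infected cells near the meristem too. That matters when freezing is the only treatment against something as persistent as virus S. I would then have to push toward 135 minutes and settle for 3–5% regrowth.

These shoots, though, have had four weeks of ribavirin. The drug has already been acting on the virus, so freezing isn't working alone. An ordinary 60 minutes is the appropriate partner for that pretreatment, and the combination is the preferred route whenever antivirals are allowed. I have no reason to sacrifice nearly all my tips.

I'll follow the worksheet, with sucrose preculture, 60 minutes in PVS2, an hour in liquid nitrogen and normal recovery. I can plan on roughly one or two tips in ten regrowing, with most of those clean, so 120 should be enough. The breeder gets only plants that pass RT-qPCR at three months and again after three months under glass.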